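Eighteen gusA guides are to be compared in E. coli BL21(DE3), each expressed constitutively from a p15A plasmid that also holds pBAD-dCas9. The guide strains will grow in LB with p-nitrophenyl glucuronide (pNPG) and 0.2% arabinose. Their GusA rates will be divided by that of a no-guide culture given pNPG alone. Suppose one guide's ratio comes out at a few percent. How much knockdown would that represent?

Each measured rate arises from the activity that the medium allows, the fraction that the guide leaves, and assay error. Write it as R = N × f + e, where N is no-guide activity in that medium.

Ignoring error, the proposed ratio is f × N(with arabinose) / N(without arabinose). It equals f only if arabinose leaves N unchanged. Here, 0.2% arabinose lowers N sharply, so a small ratio cannot tell you the knockdown.

A matched control supplies the right denominator, giving R/N = f + e/N. But with N small, the error term grows and obscures differences between guides.

We therefore need a condition in which N is large and f can still be small. Omitting arabinose provides both. pNPG raises N about 100-fold above baseline, and the best guides still reach an f of about 0.01, probably because pBAD leaks dCas9.

Pilot a few guides with 1 mM pNPG and no added sugar, using no-guide cells without pNPG as the baseline. If the best approach it, measure all eighteen that way and report fold knockdown as N/R.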